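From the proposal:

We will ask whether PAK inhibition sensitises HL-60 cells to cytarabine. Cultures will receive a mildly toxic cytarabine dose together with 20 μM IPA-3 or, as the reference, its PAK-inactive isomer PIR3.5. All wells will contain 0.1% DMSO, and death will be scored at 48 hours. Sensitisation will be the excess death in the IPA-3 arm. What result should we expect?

Review: DMSO can differentiate HL-60, but your concentration is about a tenth of that used for the purpose and is equal throughout.

I am more concerned that the reference arm receives an extra compound whose harmlessness is assumed. If a control already drives the response near its limit, nothing can exceed it by much. Splicing reporters show this when a "neutral" insert suppresses a splice site, hiding real suppressors and making inert sequences look like enhancers.

At this dose and duration, PIR3.5 alone kills roughly 90% of HL-60, against about 30% for IPA-3, although the evidence comes from one laboratory. I would expect little, no or negative "sensitisation", even if the real interaction is strong.

PIR3.5 needs validation in every line, so first run both isomers alone at 5, 10 and 20 μM against vehicle. Its toxicity would not show how IPA-3 acts. Judge the combination against vehicle and each drug alone, and confirm with an unrelated PAK inhibitor and depletion. Hold density constant, and use IPA-3's fluorescence at one hour to verify comparable exposure.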